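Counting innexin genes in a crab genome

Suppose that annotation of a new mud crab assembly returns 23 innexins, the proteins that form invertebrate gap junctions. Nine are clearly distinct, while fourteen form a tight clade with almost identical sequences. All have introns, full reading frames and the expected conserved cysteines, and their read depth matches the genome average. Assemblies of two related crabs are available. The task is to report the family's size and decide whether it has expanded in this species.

Reporting 23 crab innexins could mistake one viral gene, present fourteen times, for a burst of host duplication. Large DNA viruses integrated in chromosomes can carry host-like genes with introns and intact motifs. Read depth looks normal because every copy exists. The decisive task is to identify the repeated unit around the genes and count it.

1. Compare the loci with available endogenous virus and repeat sequences, and align their flanks. Similarity running through neighboring genes may mark a larger element, so do not discard these loci as haplotypes.

2. If the element is unknown, collect genomic BLASTN matches to the shared region and build a consensus. Extend it stepwise to both termini, aiming for three supporting loci throughout. Allow for hundreds of kilobases. Keeping only virus-like contigs can lose the host-like regions.

3. Annotate the consensus, including spliced genes. Seek viral polymerase, capsid and envelope genes with protein and profile searches, since amino acid identity may be below 30%.

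4. Map the consensus to the assembly and intersect the matches with the innexins. Set the cutoff from the observed identity distribution. Above 95% can suit recent insertions.

5. Calculate element copy number as total nonoverlapping matched length divided by consensus length. Cross-check against half the number of element-host junctions, including any in telomeric repeats. A value near fourteen is suggestive, but confirm that each gene lies inside an element.

6. Report virus-borne copies separately, omit them from host duplication and loss counts, and label ambiguous fragments unresolved. Screen both related crabs, whose viral copy numbers may differ greatly. Then assess the remaining genes for allelism and duplication.

Copies in ordinary host sequence with no link to an element need another explanation, and old, degraded insertions may resist reconstruction. How often viruses inflate gene counts is unknown, so let the flanks decide each case.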